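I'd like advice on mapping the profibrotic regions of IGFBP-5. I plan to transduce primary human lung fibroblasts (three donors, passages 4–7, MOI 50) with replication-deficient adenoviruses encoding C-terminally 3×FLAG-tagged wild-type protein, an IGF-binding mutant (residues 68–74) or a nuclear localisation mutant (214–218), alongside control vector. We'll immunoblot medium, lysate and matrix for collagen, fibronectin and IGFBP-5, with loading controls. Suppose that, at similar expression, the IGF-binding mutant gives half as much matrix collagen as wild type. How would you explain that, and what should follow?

The result would mean that residues 68–74 are needed for IGFBP-5's full effect on matrix collagen, most simply because IGF binding contributes. Judge the size of that contribution against control vector within each donor. If wild type doubles collagen, halving it abolishes the induction, whereas if wild type quadruples it, a third of the induction remains.

These residues form part of the N-terminal hydrophobic IGF-binding pocket. IGFBP-5 also binds matrix and can hold IGFs near their receptors, so losing the pocket could reduce local IGF signalling and collagen production. The FLAG tag is an unlikely explanation. Both proteins carry the same small tag, at the opposite end of the sequence from the mutation, so any general handicap is shared, and induction by tagged wild type over control vector would itself show that the protein is active.

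Next, compare the fractions you already have. Less collagen in lysate, medium and matrix suggests reduced synthesis, which COL1A1 mRNA can support, while less in matrix with more in medium suggests poorer deposition. See whether fibronectin follows the same pattern and whether the nuclear localisation mutant retains activity. Then confirm loss of IGF binding by ligand blot, and treat wild-type and control cultures with an IGF-1 receptor blocking antibody. If blockade reduces the wild-type induction towards the mutant's, IGF signalling explains the difference. If induction persists despite effective blockade, the region probably acts through another partner.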